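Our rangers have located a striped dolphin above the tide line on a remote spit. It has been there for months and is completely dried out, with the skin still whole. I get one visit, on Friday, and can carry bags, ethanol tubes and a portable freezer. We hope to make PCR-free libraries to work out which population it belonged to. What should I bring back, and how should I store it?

Make deep back muscle your priority, cutting below and behind the dorsal fin. Freeze it in bags at −20 °C with no ethanol. Bring enough for several extractions, as its yield is often poor.

Put some skin in ethanol too. It will probably give more and cleaner DNA, but in mummified animals that DNA can be more broken, likely from weathering. Concentration will not show this.

Not every lab finds muscle better, so compare both by electrophoresis, then use shallow sequencing to verify that the DNA is dolphin.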